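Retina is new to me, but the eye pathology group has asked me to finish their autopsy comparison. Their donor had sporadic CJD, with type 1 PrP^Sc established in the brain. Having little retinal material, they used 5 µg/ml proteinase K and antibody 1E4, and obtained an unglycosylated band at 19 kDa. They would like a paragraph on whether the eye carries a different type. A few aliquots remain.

I can't claim a difference yet. In brain, 1E4 can show type 1 at 19 kDa after such light digestion, and protease-sensitive abnormal PrP can land there too. Using less enzyme can thus produce a smaller apparent fragment. That is thinly documented even for brain, and I don't know whether retina behaves alike, so I must test it.

I'll divide the remaining material equally among 0, 5, 10, 25, 50 and 100 µg/ml digests, allowing an hour at 37 °C, then blot with 1E4 and 3F4 side by side. Brain of each type and non-CJD brain and retina will accompany it, with buffer and tissue load matched as closely as possible.

Only doses that type the references correctly and clear the negatives will count, probably 50 and up. If 19 kDa survives there with both antibodies, a real difference is supported. If 21 kDa replaces it, eye and brain agree. If nothing survives, I can't assign a type, and either protease sensitivity or scarce material could be responsible.

Meanwhile, my paragraph will describe the band and conditions and leave the retinal type undetermined.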